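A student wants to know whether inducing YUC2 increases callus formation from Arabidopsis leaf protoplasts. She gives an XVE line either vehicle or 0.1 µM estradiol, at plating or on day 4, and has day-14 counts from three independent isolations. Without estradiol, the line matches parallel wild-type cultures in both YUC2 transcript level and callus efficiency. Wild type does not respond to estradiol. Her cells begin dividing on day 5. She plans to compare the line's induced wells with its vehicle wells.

Question 1: When would a line's own vehicle wells be a misleading baseline?

Answer: They mislead when the construct expresses enough of a dose-sensitive gene without inducer to change the outcome. Part of the gene's benefit is then already in the control, and induction can appear useless or harmful. In that event, the main comparison must be against wild type given the same treatment at each dose, including zero.

Question 2: Does that concern apply to her cultures?

Answer: It does not. Her uninduced line matches wild type in both expression and callus formation, so its vehicle wells represent the normal state. Induced versus vehicle is a valid test, and she should proceed as planned.

Question 3: How should she analyze the counts?

Answer: She should divide calli by protoplasts plated for each well, then compare estradiol with vehicle added on the same day. Isolation serves as a block, and she should correct for making two comparisons. She can report each difference, with its confidence interval, as the effect of inducing YUC2 at that time.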